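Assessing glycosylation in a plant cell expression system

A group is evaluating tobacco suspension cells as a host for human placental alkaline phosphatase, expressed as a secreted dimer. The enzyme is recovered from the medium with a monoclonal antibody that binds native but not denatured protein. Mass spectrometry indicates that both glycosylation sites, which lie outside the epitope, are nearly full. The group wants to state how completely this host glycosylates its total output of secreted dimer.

A statement about all secreted dimer calls for material purified by tag capture and size exclusion. A conformation-dependent antibody collects a subpopulation, whose occupancy can be around 20 percentage points or more above that of the whole, even at sites distant from the epitope. One possible reason is that molecules lacking glycans also fold imperfectly and escape capture. Repeating the purification merely repeats the selection.

First, confirm which population matters. If the antibody-purified enzyme were the intended product, the existing numbers would serve. Here the question concerns the host's output.

Second, express a tagged enzyme in at least two independent cultures. Split each harvest, sending one part through the antibody column and the other through a resin that binds the tag.

Third, isolate the dimer peak from the tag eluate by size exclusion, because the tag also recovers other oligomeric forms. Verify it on a native gel, bearing in mind that the right size does not prove the right fold.

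Fourth, digest and analyze both preparations in the same way. For each site, calculate G/(G + U) from the glycosylated signal G and the unglycosylated signal U.

Fifth, set the difference between routes against the culture-to-culture variation, one site at a time. Averaging can bury an affected site.

Sixth, give the tag-derived result as the estimate for secreted dimer, and mark all values with their purification route.

For a further check, measure the dimers that pass through the antibody column. If it retains a fraction f of dimers, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

Until then, report the present data for the antibody-bound fraction, noting that overall vacancy may be substantially higher. Do not subtract a standard amount. The supporting evidence is narrow, this enzyme may behave differently, and an antibody obstructed by a glycan could reverse the bias. Neither route reveals protein destroyed inside the cell.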